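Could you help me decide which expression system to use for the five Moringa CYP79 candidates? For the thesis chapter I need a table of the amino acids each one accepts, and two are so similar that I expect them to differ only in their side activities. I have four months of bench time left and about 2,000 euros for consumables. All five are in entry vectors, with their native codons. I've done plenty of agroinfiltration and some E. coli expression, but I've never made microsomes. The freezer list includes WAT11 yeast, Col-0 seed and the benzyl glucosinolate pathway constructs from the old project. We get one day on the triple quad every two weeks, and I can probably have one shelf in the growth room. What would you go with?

I'd use WAT11 microsomes for the table, with one early benthamiana experiment as insurance. Side activities are where leaves are weakest, since background products, unequal amino acid pools and downstream competition can hide them. The background can also vanish with an active CYP79, so subtracting it can erase a real side activity. Microsomes let you offer each substrate separately, and are learnable in a few weeks.

1. In weeks one to three, move all five into a galactose-inducible vector such as pYES-DEST52 and a plant vector. Include CYP79A2 as a positive control, and check for stop codons before relying on a C-terminal tag.

2. Meanwhile, set up oxime detection on the triple quad. Infiltrate the candidates with your benzyl pathway, leaving out its CYP79. Report unsubtracted values beside core-only and CYP79A2 controls, adding the valine and isoleucine enzyme CYP79D2, if you can get it, to see whether benzyl background drops. This should reveal the main activities, including aliphatic ones, though the profile depends on the downstream genes used.

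3. In weeks four to six, practise on CYP79A2, then prepare the candidates. Induce 250 ml cultures with 2% galactose for about 16 hours, break them cold with glass beads, clear at 10,000 g and pellet at 100,000 g. Freeze aliquots in buffer with 20% glycerol. PEG precipitation works without an ultracentrifuge.

4. Assay about 100 µg protein in 100 µl at pH 7.5 with 1 mM amino acid and 1 mM NADPH for an hour at 28 °C. Stop with methanol, and include empty-vector and no-NADPH controls.

5. Use month three to repeat hits and compare the similar pair across three independent preparations, leaving month four spare. Report side activities relative to the main substrate under linear conditions, with detection limits for negatives.

The main risk is poor yeast expression. Try native codons first, but reserve about 700 euros to resynthesise two or three genes, and decide by week six. For any that still fail, make microsomes from infiltrated leaves. With only about eight instrument days, pool finished reactions for the first screen.

I'd skip Arabidopsis, which is too slow, and E. coli, which usually needs N-terminal engineering and a reductase partner.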